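At a glance, I'd have called tumor nuclei rich in mitochondrial RNA preparation damage. Yet they can come from regions already dying in the patient, and include many cancer cells. The customary cutoff erases those regions.

My nanopore reading was similar. Dropping uncertain DNA methylation calls, then requiring several calls per site, removes many promoter sites while average coverage barely moves. Probably those sites are ambiguous in almost every read. Both filters charge their errors to one group.

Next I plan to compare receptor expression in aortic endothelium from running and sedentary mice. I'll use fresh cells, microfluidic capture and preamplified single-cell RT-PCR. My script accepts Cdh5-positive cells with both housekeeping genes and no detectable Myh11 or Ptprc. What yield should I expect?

My script also rejects on a fixed test, unexamined, and if genuine cells share the disqualifying trait they'll go wholesale. Myh11 is my mitochondrial RNA, a supposed sign of bad material, and endothelium is my set of lost promoters. Fresh aortic endothelial cells can all carry it weakly, though evidence is sparse and the source unknown. I could get nothing from either group.

I need to ask how much Myh11 they have relative to real muscle. I'll run aortic smooth muscle alongside, cut halfway between the median Cts if there's a clear gap, and keep candidates on the weak side. Then I'll check that Gpr116 and Eltd1 are present, and muscle Lgr6 and Mrgprf low or absent.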